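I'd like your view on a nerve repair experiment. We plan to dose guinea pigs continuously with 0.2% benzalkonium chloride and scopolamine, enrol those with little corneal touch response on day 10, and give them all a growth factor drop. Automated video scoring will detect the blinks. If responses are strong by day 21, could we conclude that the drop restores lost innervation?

Hopeful scoring is the usual concern, but your blinks are detected automatically.

What troubles me is that the deficit is assumed to last as long as its cause is applied. Some deficits pass even under continued exposure, and anything given in the meantime then gets the credit.

Your enrolment day falls in such a passing deficit, and your final test falls after it. An inactive drop would look successful, and the strong responses could actually be abnormal tenderness.

With these agents, near-anesthesia around day 10, probably due to acute injury, gives way to hypersensitivity by day 21 without treatment. It cannot be read as lasting denervation. To claim repair, you need concurrent vehicle and saline groups and direct measurements of the nerves, with veterinary monitoring of ulcers. To ask whether the drop normalizes sensation in established disease, take the baseline at about day 21, then compare it with vehicle through day 35 while both inducing agents continue.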